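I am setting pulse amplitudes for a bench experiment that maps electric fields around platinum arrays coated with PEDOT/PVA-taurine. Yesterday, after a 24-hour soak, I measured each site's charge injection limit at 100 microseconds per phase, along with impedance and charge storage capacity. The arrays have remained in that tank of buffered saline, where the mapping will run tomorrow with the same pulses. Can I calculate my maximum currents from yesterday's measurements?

A quick calculation from earlier readings would overstate the usable current if the coatings had been dried and sterilised with ethylene oxide in between. That treatment tends to lower the injection limit, sometimes with no early change in storage capacity, and calls for fresh pulse testing after rehydration. Your arrays have stayed in the tank where they were measured and will be used, so yesterday's values apply. Go ahead with them.

For each site, maximum current equals its charge injection limit times its geometric area, divided by 100 microseconds. With the limit in coulombs per square centimetre, area in square centimetres and time in seconds, the answer is in amperes. It should match the current at which your end-of-phase cathodic voltage, corrected for access voltage, reached −0.6 V against Ag/AgCl.

Keep the pulses biphasic and charge-balanced, and leave your normal margin below that current. If several sites share one amplitude setting, let the site with the lowest maximum decide it. You need neither a processing allowance nor a new baseline before mapping.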